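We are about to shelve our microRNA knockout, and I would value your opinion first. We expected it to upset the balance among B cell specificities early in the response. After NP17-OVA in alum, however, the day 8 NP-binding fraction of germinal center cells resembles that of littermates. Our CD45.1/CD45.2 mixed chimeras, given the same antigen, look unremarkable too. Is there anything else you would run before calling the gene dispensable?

I would keep the colony, because both experiments used an antigen that lets NP win almost unopposed. Stronger dominance would barely register. Your chimeras also ask whether mutant cells beat wild-type neighbors, which can be untrue even when the balance of specificities changes.

Begin by obtaining OVA with roughly three and nine NP groups. Check in wild-type mice that the first gives OVA the edge and the second gives it to NP, without eliminating either population. This choice matters more than anything afterward.

Next, immunize knockout and littermate groups with each, using 100 µg in alum intraperitoneally. At day 8, split each spleen between NP-PE and OVA tetramer stains. Within germinal center B cells, compare the per-mouse ratio of expected majority to expected minority, keeping both frequencies and total numbers alongside it.

If the microRNA restrains dominance, its loss should help OVA binders at the low density and NP binders at the intermediate one. Should you see that, check precursors, serum IgG1 and epitope masking, then delete it in B cells alone. The precedent is only one gene, so let that reversal decide.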